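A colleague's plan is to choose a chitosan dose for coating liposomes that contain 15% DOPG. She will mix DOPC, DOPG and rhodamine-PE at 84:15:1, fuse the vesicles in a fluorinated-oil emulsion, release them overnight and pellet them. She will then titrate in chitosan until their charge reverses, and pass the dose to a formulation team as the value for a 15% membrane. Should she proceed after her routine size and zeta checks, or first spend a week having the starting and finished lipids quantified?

Most people would check size and zeta potential, see large, negative vesicles, and start titrating. Those checks cannot establish the DOPG content, particularly as residual anionic surfactant such as Krytox could contribute to the charge.

The lipid analysis is worth the week. This route retains DOPC and dye around a third as well as DOPG, so her supposed 15% membrane would be nearer 35%. The team would receive a dose determined on the wrong composition.

She should submit input and product for LC-MS/MS with EquiSPLASH at 0.05 μg/mL per lipid. Dividing each final standardized signal by its initial value and normalizing to DOPG gives rᵢ. For targets tᵢ, the first recipe to try is xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ), or about 5.5% DOPG at the expected retentions.

That estimate assumes unchanged retention, and less DOPG may reduce fusion, so she should run a pilot through the same workflow and measure its composition, size and count. My recommendation is to start the chitosan titration once a batch measures close to 15%.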